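A treatment aimed at a whole population often misses part of it, and the part that escapes makes the effect look smaller.

When cultured cells receive three or more plasmids together, many express only some, for reasons unknown. A single marker counts these cells as fully equipped, and so understates what a fully equipped cell produces.

In developing mouse cortex, small tracer injections into descending pathways miss the earliest-born neurons. Assigning all unlabelled cells to another class then misorders the classes' births. In both cases, coverage has been presumed without being measured.

Worked case

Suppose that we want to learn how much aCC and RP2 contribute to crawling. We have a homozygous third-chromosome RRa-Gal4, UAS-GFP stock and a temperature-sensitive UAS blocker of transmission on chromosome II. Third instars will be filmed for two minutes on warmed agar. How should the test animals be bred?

Crawling speed pools the work of many cells, and can't reveal which were silenced, so any that escape will prop it up. A green larva resembles the marker-positive cell, only partly equipped, and RP2 resembles the missed cohort. Near-normal crawling could wrongly exclude a role for the pair.

Neither analogy supplies the remedy, which is particular to this line. In third instars, one driver-GFP chromosome can label essentially just aCC, on muscle 1, and two add RP2, on muscles 2, 9 and 10. An ordinary outcross should be read as testing aCC.

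Build a stock homozygous for blocker and driver, cross it to the driver stock, and use two-copy controls. Because laboratories' results conflict, check GFP against HRP on all four muscles, and confirm that warming blocks transmission from each neuron.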